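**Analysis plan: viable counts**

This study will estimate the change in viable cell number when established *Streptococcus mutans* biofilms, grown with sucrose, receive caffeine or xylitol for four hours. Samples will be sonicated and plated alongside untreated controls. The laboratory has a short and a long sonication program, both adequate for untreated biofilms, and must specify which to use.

Microscopy will decide. These treatments can make an *irvR*-overexpressing strain resist sonication, and if ours behaves similarly, clumps plating as single colonies could be misread as killing.

About three biofilms per arm will receive the short program, which we will retain if aggregates and surface residue are similarly scarce everywhere. Otherwise, we will first try stepping toward the long program, or beyond it, imaging and plating every arm. All arms will receive the minimum duration that disperses the most resistant arm without lowering viability. Should none succeed, we will adopt an intact-biofilm readout.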